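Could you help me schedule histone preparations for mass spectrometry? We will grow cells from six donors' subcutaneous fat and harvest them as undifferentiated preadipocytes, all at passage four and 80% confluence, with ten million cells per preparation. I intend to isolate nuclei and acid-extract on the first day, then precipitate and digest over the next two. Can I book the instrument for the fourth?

Differences in culture age and density are the obvious concern, but you have matched both.

What I checked was whether your preliminary cleanup earns its place, since such a step wastes sample when there is little for it to remove. Mature adipocytes seem to be such a case. They are over 95% fat, which floats away after acidification, and putting them straight into acid can recover two to three times as much protein as isolating nuclei first. A shortfall of that size could upset a booking.

Your cells, however, will be undifferentiated. They have no large fat droplet and an ordinary share of cytoplasm, so collecting nuclei removes plenty of unwanted protein, and ten million cells is ample for the standard method. Isolate the nuclei cold with your usual inhibitors, extract them with acid, and book the fourth day.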